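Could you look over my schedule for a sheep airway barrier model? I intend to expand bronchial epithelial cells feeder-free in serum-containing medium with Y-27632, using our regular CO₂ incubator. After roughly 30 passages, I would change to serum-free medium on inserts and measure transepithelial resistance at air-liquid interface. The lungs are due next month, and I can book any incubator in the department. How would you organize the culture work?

Split the fresh isolate and expand half at 2% O₂ and half at ambient oxygen. Pig airway cells grown your way can appear normal until about passage 30 and then break apart during differentiation, even if oxygen is lowered at that stage. Expansion at 2% from the outset protects them. In sheep, the failure is only a risk and the benefit needs checking. Bank early vials, then differentiate both arms at your working passage in ambient oxygen with 10 µM Y-27632. Follow attachment and resistance for 21 days, and adopt a condition that gives intact sheets with cilia and mucins.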